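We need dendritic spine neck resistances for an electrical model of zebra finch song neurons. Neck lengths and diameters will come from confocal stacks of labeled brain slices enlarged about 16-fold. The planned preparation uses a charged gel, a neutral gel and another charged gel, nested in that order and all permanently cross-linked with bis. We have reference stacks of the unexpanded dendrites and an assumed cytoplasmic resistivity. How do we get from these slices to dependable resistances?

For a cylindrical neck, R = 4ρL/(πd²), where ρ is resistivity. The microscope records L′ = EL and d′ = Ed, so R = 4ρEL′/(πd′²). This assumes that one expansion factor, E, holds everywhere and in every direction. If a neck widens 10% less than assumed, its resistance comes out nearly a quarter too high.

Even swelling requires polymer chains to rearrange. However, bis has two vinyl groups, and sometimes only one reacts. The other stays on the network through any wash. Casting directly into that gel lets new chains incorporate it, creating ties that should restrict rearrangement. Measuring E corrects an overall shortfall, but cannot correct local unevenness.

It follows that the spare groups should be consumed when there is no monomer to build on them, before every new casting:

1. Make the first charged gel with about 0.075% bis, denature, and swell it approximately fourfold.
2. Supply radicals using only 0.2% ammonium persulfate and 0.2% TEMED in pure water, with mild agitation for 2.5 hours at 37 °C.
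3. Remove the initiator with two water washes of 30 minutes each, at 37 °C and then room temperature.
4. Immunolabel if required, re-expand, and cast the neutral gel to hold the sample open in ionic monomer.
5. Because this network also has spare vinyl groups, perform steps 2 and 3 again, confirming that the label persists.
6. Infiltrate the final charged gel, polymerize and expand in water.
7. Use landmarks to obtain E, which equals the expansion held at final gelation times the subsequent swelling. Then measure each neck and calculate R.

This reasoning predicts better fidelity, but direct evidence for the size of the gain is thin. Prepare adjoining slices with and without the radical treatment, align them to their reference stacks, and compare scale, residual deformation and neck continuity before putting resistances into the model.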